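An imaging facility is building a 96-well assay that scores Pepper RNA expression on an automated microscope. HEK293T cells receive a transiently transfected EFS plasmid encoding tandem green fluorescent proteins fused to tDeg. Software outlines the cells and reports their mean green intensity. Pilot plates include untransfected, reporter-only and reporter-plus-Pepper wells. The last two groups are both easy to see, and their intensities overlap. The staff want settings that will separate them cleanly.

The separation follows from what contributes to each image. After removing the camera offset, write the control intensity as A + bU, where A is autofluorescence, b is brightness per molecule and U is unbound reporter. Pepper adds a protected pool P. If U stays roughly the same, then

contrast = (A + bU + bP) / (A + bU) = 1 + bP/(A + bU).

Longer exposure multiplies every intensity equally, so it cannot improve this ratio. The term to change is U. It stays small while degradation matches production, but climbs once production gets ahead. P cannot keep up, because the Pepper supply is finite. At very low production, bP instead sinks toward A. Contrast thus peaks at an intermediate expression level, on a microscope just as on a cytometer.

EFS can already lie beyond that peak, giving only about a doubling, whereas UbC can approach tenfold.

1. Build UbC and miniCMV versions first.

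2. Plate each with and without Pepper, matching aptamer expression, exposure and the intended assay time. Outline cells using a separate stain so that dark ones count.

3. Divide the mean cell intensity of Pepper wells by that of control wells. Say whether A was subtracted, since removing it enlarges the ratio.

4. Adopt the greatest contrast for which controls are close to untransfected cells and positives are readily measurable.

5. Test removal using a promoter-matched untagged reporter. The tagged version should be about a tenth as bright and recover partly in MG132. Persistent glow from a correct plasmid calls for qRT-PCR and weaker expression.

6. If positives are faint, increase b with a twelve-unit split-GFP design. If the target is nuclear, add an N-terminal nuclear localization signal.

This is a simplified model, and overload has not been measured directly. The best promoter may shift with reporter, cells or timing, so repeat the plate whenever those change.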